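A chromatin researcher would naturally assume that nucleosomes, the protein spools that package DNA, leave fragments of a standard length after digestion. I've been reading that fragile ones leave shorter pieces, which the usual size window excludes, so occupied sites look empty.

Something similar happens in scalp recordings of hearing. Testing only a modulated tone's central frequency misses healthy people whose response shows only at a side frequency, possibly because they encode it differently. The mechanisms are unrelated, but each criterion demands something that certain real cases lack.

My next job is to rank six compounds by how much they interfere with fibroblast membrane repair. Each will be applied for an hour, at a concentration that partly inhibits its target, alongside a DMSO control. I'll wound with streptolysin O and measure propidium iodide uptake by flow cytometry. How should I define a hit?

I too must choose an entry requirement, and if I base it on total failure I'll lose the lesser kinds. Requiring cells to cross the valley into the bright peak would be my size window. Partly resealed cells, like short fragments or side-frequency responders, would be real but uncounted, and I'd dismiss active compounds. Experience elsewhere is mixed, and the evidence doesn't come from drugs, so this is a suspicion to check.

I'll set the gate at the 99th percentile of each treatment's live no-toxin peak. Since slow cells may recover from mild wounding within five minutes, I'll allow one to two minutes across 50–300 ng/ml, then chill and stain. A hit must raise the fraction above that gate without increasing calcium-free wounding. Overlays should show whether a valley gate would have missed a shifted dim peak or intermediate cells.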